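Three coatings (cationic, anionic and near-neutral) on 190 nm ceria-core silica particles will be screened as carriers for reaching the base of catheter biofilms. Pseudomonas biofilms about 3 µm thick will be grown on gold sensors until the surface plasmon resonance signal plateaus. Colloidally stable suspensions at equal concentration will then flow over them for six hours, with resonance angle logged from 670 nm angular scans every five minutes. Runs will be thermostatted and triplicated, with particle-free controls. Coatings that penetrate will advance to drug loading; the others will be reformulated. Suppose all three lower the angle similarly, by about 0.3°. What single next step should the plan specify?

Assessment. At 670 nm, the plasmon field senses only the first few hundred nanometres above the gold, so it samples the base of a 3 µm biofilm. Silica and ceria both have higher refractive indices than hydrated biofilm. Particles arriving there and displacing water should therefore raise the resonance angle. A fall of 0.3°, equivalent to a few thousandths of a refractive index unit, has the wrong sign for simple accumulation and cannot qualify all three coatings as penetrating.

Thermal drift and spontaneous sloughing are unlikely explanations, given thermostatting and particle-free controls. Sedimenting aggregates are also unlikely in stable suspensions. The similar response across three surface charges instead suggests something the preparations share, acting independently of the coating.

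Two such possibilities remain. The biofilm is a living layer, and particles, accessible ceria or residues from synthesis could cause it to loosen or lift, replacing basal biomass with medium. That loss could conceal a positive contribution from particles that did arrive. Alternatively, these sizeable particles with strongly refracting cores could collect on top of the film. A loaded layer a few micrometres thick can scatter or guide light, potentially distorting the angular curve and its fitted minimum without any arrival at the base. The stored scans might reveal such distortion, but would not establish where each coating ended up. Reformulating all three would thus be as poorly supported as advancing them.

The next step should be to locate the particles directly, by electron microscopy of cross-sections through biofilms fixed on their sensors at six hours. The ceria cores provide contrast without a label that might alter the coatings, and the resolution readily separates the top of a thin film from its base. The existing particle-free sensors should be processed alongside, since preparation itself risks shrinking or detaching the film. Confidence is high that the angle shift alone cannot decide penetration, although its cause remains uncertain, so advancement to drug loading should follow the measured particle depths.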